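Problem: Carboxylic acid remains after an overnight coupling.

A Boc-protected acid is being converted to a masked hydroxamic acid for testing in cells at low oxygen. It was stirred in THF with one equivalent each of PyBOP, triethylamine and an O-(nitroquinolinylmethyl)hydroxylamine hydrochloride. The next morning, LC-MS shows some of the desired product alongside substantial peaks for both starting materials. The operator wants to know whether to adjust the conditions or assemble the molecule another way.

Keep the route and correct the amount of base. A different order of assembly is called for when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, because its hydroxylamine is unstable. That group is installed by alkylating a preformed, protected hydroxamic acid. The reagent here is a nitroquinolinylmethyl hydroxylamine, which is a good coupling partner and is still present in the flask. The likely fault is that one equivalent of triethylamine cannot both neutralize the hydrochloride and support the coupling.

1. Dry the starting acid under vacuum and dissolve it in anhydrous THF. Water consumes the activated ester and returns the starting material.

2. Add about 1.2 equivalents of good-quality PyBOP and 3 equivalents of triethylamine, and stir for several minutes. Treat these amounts as starting points.

3. Introduce 1.1–1.2 equivalents of the alkoxyamine salt. Stir at room temperature, overnight if necessary, and follow the loss of acid by LC-MS. If conversion stalls again, try a new bottle of PyBOP and check that the salt is well dispersed.

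4. Dilute with ethyl acetate, wash with aqueous bicarbonate and brine, dry, and chromatograph. A working coupling of this type gives about 60–90%.

5. Verify the product by NMR and mass. It should weigh 201 Da more than the carboxylic acid. The mask was already bonded to oxygen in the reagent, so its point of attachment is settled.

6. Cleave the Boc protection with trifluoroacetic acid and triisopropylsilane in dichloromethane, allowing about an hour at room temperature. Isolate the prodrug by reversed-phase HPLC.

7. Compare the final chromatogram with that of the unmasked drug, and repurify if any is present. Free drug is active at every oxygen level and narrows the apparent difference between hypoxic and aerated cells.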